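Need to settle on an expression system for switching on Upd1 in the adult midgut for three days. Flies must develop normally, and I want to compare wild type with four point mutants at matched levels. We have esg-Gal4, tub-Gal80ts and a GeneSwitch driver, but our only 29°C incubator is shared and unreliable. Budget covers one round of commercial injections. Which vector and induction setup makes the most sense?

I'd use GeneSwitch with a gypsy-insulated attB UAS vector, putting all five constructs into attP2 for matched transcription. Rear at 25°C, then feed adults aged five to seven days 200 µM RU486 for three days, with ethanol-fed siblings as controls.

- Test your driver first with UAS-GFP and an existing UAS-upd1 line, since GeneSwitch can leak during development or outside the gut.
- If it leaks or misses your cells, use esg-Gal4 with tub-Gal80ts. Rear at 18°C and induce in a 29°C circulating water bath with a logger. The same UAS lines will work.
- The insulators are a precaution for your single injection round. Untagged Wnts in plain pUASTattB can kill injected animals, probably through leak, though this varies between labs and may not apply to Upd1. Ask the company whether it has recovered Upd1 lines in pUASTattB at attP2. If so, that vector is fine.

Mutations can alter protein stability, so consider an identical small tag on all five to check levels.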